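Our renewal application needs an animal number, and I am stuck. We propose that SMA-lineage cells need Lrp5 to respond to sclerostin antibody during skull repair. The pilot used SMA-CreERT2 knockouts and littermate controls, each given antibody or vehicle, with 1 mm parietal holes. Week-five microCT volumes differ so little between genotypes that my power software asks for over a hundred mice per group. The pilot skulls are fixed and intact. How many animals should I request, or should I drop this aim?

Hold that decision until you have remeasured the pilot, because your calculation uses a diluted effect. Around three fifths of repair bone arises against the dura, where SMA-CreERT2 does little. A 50% loss in the remaining two fifths is a 20% loss overall, and only about 7% if two thirds of the scanned bone is old. Power the aim on the sites you target.

1. Establish those sites in drilled reporter mice on the pilot's tamoxifen regimen. Expect the outer surface and leading edge, and commit to the labeled sites as primary.
2. Decalcify the stored skulls with both surfaces undisturbed. Prepare central sagittal H&E sections with a constant flank, initially 0.5 mm and longer if new bone extends beyond it.
3. Working blind, use cement lines, staining and collagen direction to find the original cortex. Trace outer, edge and dural new bone, obtaining three means per mouse.
4. At each site, estimate the interaction: D = (antibody − vehicle in controls) − (antibody − vehicle in knockouts). Also estimate the within-group standard deviation, s.
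5. Choose the smallest D worth detecting. For four equal groups, 80% power and a two-sided alpha of 0.05, you need approximately n = 32 × (s/D)² mice per group. Use about 38 in place of 32 if you split alpha between two primary sites, and allow for losses.
6. Keep the five-week harvest in the proposal. List dural bone as an internal comparison, and total new bone and serial scans as secondary outcomes.

The evidence for this gain in sensitivity comes from small groups, and your pilot variance will also be uncertain, so calculate n over a range of s. Check that any blunted response coincides with reporter labeling. If the numbers remain impractical at the targeted sites, you will have a sound reason to reconsider the aim.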